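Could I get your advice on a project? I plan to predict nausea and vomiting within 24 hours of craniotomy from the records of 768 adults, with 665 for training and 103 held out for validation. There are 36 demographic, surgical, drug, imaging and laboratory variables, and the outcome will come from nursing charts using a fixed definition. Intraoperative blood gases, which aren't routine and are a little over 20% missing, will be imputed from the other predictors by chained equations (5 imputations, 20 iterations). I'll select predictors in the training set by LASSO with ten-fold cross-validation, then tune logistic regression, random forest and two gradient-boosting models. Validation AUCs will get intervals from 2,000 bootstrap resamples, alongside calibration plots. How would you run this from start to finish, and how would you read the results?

I'd run it essentially as planned and read the validation results as a fair, though imprecise, estimate of performance in similar patients at your hospital.

Set aside the 103 first. Fit the imputation on the 665, run LASSO in each of the five completed datasets, and keep predictors by a rule fixed beforehand, such as selection in at least three. Tune all four models on the same training folds, name your preferred one, and freeze everything. Then apply the imputation models to the validation patients, average each patient's five predictions, and produce the bootstrap intervals and calibration plots.

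Could the filled-in blood gases flatter the AUC? They would need to carry leaked information about the outcome, and yours come only from the other predictors, so they mostly restate what the models already have. They also affect about a fifth of the values in a few of 36 variables, which LASSO may not even keep. At worst I'd expect a little dilution of any real blood gas signal, so I'd keep the imputation.

As for reading it, if about a third of patients have the outcome, you'll have some 35 validation events, and an AUC near 0.75 will carry an interval of roughly 0.10 either way. Differences of a few hundredths won't identify a winner. Look for a calibration curve near the diagonal, and if logistic regression does about as well as the others, use it.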